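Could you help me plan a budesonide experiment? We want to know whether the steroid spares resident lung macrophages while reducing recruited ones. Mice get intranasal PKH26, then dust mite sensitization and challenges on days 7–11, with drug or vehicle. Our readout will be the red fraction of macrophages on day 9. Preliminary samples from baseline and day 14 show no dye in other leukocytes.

Verify specificity during the challenges first. Dendritic cells can acquire dye transiently while monocytes and granulocytes remain negative, so a steroid effect on them could masquerade as altered residency.

Harvest three or four labeled, challenged mice per arm on days 8 and 11, with labeled saline controls and an undyed challenged mouse. Peak timing is uncertain, so check day 9 samples too. Separate dendritic cells using CD64 and MerTK, record labeled counts and fractions, and confirm that any drug effect survives stricter exclusion. Interstitial macrophages may also label, so measure each compartment's own baseline.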